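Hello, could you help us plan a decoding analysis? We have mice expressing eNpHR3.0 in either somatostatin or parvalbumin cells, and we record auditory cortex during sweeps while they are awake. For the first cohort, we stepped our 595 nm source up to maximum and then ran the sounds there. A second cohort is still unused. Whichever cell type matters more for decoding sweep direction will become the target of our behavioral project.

A quick ranking could send you after the wrong cell type. Equal brightness does not give equal suppression, and severe suppression can eliminate auditory responses and make cortex permanently bursty. Your ramp may thus have affected every later trial, including the decoder's light-off reference. This hazard has no established threshold, and findings vary across labs, so test for it.

Compare the first cohort's light-off rates, bursting and evoked responses before the ramp, after it and at the end. Given a lasting shift or no pre-exposure recording, leave any null undecided.

In the unused cohort, collect those reference measures first. With the speaker silent, increase brief pulses from dim and stop once spontaneous population firing clearly rises. About 1–3 mW/mm² at the surface may suffice, but titrate each mouse. Calculate 100 × (on − off)/off, accept 25–100%, and match it between lines. Interleave trials at that intensity and repeat the reference measures after calibration and at the end.

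Decode from stable sessions, subtracting each condition's own baseline, and expect partial effects, since some selectivity may arrive from subcortical inputs.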